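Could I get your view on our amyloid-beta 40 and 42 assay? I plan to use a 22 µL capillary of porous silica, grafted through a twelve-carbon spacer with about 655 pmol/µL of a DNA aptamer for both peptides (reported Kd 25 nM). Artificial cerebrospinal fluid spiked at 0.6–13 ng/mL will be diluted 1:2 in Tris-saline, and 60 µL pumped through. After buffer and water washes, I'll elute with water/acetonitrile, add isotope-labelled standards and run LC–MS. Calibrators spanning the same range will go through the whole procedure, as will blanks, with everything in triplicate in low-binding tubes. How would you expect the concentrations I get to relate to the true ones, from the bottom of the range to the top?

An affinity sorbent captures a constant fraction of its target as long as binding sites greatly outnumber the peptide molecules. Calibrators taken through the same steps then correct for whatever fraction is lost.

So could you run short of sites, given that many grafted aptamers may be misfolded or buried in pores? You have 22 µL at 655 pmol/µL, or roughly 14,000 pmol. At the top of the range, 13 ng/mL is about 3 nM, so 60 µL of a twofold dilution delivers roughly 0.09 pmol of each peptide, or 0.2 pmol together. Even if only 1% of the aptamers worked, you would have about a 700-fold excess. Those sites would also be at roughly 6.5 µM, far above the 25 nM Kd, so retention should be strong with a load of under three capillary volumes. Saturation is not a realistic problem here.

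The labelled standards go in after elution, so they correct for LC–MS variation. Extraction losses are covered by your calibrators, which also absorb the dilution and any difference in recovery between the two peptides.

I'd therefore expect measured concentrations to match the true ones for both amyloid-beta 40 and 42 across 0.6–13 ng/mL, with a slope near one and no flattening at the top. Relative scatter will probably be greatest at the bottom, where the signal is smallest.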